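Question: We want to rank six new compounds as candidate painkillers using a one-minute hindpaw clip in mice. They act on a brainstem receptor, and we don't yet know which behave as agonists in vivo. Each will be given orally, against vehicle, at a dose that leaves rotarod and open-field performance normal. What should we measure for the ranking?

Best answer: Most people would ask about sedation, but your doses leave movement intact.

The subtler issue is that you will be picking winners by the disappearance of a behavior. A behavior can vanish because the drive behind it has gone, or because a stronger reaction has taken its place, and a ranking rewards both alike.

The customary choice here is licking. Mice that respond intensely shake the clipped paw, probably at the expense of licking it. Since your compounds could push pain either way, one that worsens it might land near the top of your list.

Measure seconds of shaking and seconds of licking during the clip, then licking for five minutes after release, with bout counts for each. Film a baseline after dosing to check that no compound provokes these behaviors by itself. For one ranking number, you can add shaking and licking seconds during the clip, counting overlap once, and divide by seconds observed. That index is unvalidated, so show its components. Drop any compound that increases shaking and leaves mice licking after controls have settled.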